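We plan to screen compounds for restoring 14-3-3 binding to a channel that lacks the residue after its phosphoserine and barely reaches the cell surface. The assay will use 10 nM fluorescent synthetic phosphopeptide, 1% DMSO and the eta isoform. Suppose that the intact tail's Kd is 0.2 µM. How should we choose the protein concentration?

The only guide to this mutant is one lesion's overall effect. Where processes share a component, their failures compound, and any single failure is easily overestimated. Similarly, one mutation in a bacterial small RNA can sever two contacts with its messenger.

This residue serves both the kinase and 14-3-3. Assuming that binding is abolished would suggest a huge protein dose, saturating the synthetic probe and hiding useful compounds.

Such a deletion impairs phosphorylation but weakens the phosphopeptide only about 3- to 23-fold, so it can outbind a functional native tail. Scale from the parent to roughly 0.6–5 µM, confirm by titration, and screen slightly below the fitted Kd. Measure cellular phosphorylation separately on phosphate-affinity gels, since hits will need that phosphate to work.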